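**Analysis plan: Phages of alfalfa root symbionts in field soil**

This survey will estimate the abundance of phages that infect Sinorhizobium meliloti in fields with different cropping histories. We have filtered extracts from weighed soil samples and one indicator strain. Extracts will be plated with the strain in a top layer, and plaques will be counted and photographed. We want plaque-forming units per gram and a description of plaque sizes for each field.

**Medium.** The provisional top layer will be 0.3% bacteriological agar, poured over 1.5% agar. The familiar 0.5–0.75% recipes could make phages seem several times scarcer than they are. Purer agarose carries its own cost, since at the same low concentration it can reduce counts and shrink diameters by half or more.

**Pilot.** Behavior known from one E. coli phage may not extend to soil communities. Dilutions of a pooled extract will therefore be plated at 0.2%, 0.3% and 0.5% agar, twice each, in three independent rounds under otherwise identical conditions. We will also include roughly 0.15% agarose, which can suit jumbo phages with genomes over 200 kb.

**Decision rule.** We will look for the concentration below which log titers stop improving. From that plateau, we will select the softest layer that sets consistently without plaques merging, and use it for every field.

**Reporting.** PFU/mL will equal plaques ÷ (mL plated × dilution), and multiplying by mL of extract per gram will give abundance. Isolated plaques will be sized against a photographed ruler. Results will describe phages recoverable on this host and medium.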